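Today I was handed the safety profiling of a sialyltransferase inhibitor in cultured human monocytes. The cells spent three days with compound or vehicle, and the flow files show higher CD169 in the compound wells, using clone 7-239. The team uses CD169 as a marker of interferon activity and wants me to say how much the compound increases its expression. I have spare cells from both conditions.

I must restain both conditions with 7D2 before claiming any increase. The inhibitor depletes surface sialic acids, which can conceal CD169 from even a tight binder like 7-239. Both clones block ligand binding, but 7D2 largely escapes this concealment.

I'll give each clone its own tubes and calculate compound over vehicle from background-corrected medians. A rise confined to 7-239 points to exposure of existing receptor. If 7D2 also jumps, I'll verify abundance by blotting biotinylated surface protein. This pattern isn't established in monocytes, so I'll also check both clones on vehicle cells with and without neuraminidase.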